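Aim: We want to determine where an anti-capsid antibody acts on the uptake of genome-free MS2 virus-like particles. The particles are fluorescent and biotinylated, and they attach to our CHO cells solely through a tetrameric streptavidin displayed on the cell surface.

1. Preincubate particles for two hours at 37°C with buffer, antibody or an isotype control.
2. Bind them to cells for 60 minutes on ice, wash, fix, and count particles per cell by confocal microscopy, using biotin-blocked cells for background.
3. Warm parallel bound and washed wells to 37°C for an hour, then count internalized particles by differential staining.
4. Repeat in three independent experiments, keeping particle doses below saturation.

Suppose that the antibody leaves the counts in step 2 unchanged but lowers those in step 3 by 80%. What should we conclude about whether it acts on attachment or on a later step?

Equal counts after binding on ice suggest that antibody-coated particles reach the cells and stick normally. Doses are below saturation, so a binding defect should not be hidden by an excess of particles, and the biotin-blocked cells show how much of the signal is nonspecific. What I need to know is whether an attachment defect could still appear only in step 3.

With an ordinary receptor, it could. An antibody might weaken the grip enough that particles survive a cold wash but float away at 37°C, and that loss would look like blocked entry. Here, though, the tether is biotin bound to tetrameric streptavidin. Even one such bond should generally outlast an hour of warming, so reducing the number of bonds per particle should not release anything like 80% of them. I can reasonably set that explanation aside.

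Could the antibody instead break up or clump the particles? They have already spent two hours with it at 37°C before binding. Extensive disassembly, clumping or quenching of the dye should therefore have changed the counts in step 2, and I would not expect any of them to begin only during the second warm incubation. The isotype control covers general effects of adding immunoglobulin.

I also wonder about the differential stain, since bound antibody could hide the capsid from a reagent used to mark external particles. But unstained external particles would then be scored as internal. That would raise the internalized count, so it cannot explain the fall.

Finally, particles that do enter might be returned to the surface, degraded or gathered into fewer spots within the hour. A single endpoint cannot separate those outcomes from slower entry. They all happen after attachment, however, so they limit how precisely I can name the step without changing the answer to the question asked.

I would conclude, with good confidence, that the antibody acts after attachment in this streptavidin system, reducing the accumulation of particles inside the cells. The outline supports that reading and can go ahead as written.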